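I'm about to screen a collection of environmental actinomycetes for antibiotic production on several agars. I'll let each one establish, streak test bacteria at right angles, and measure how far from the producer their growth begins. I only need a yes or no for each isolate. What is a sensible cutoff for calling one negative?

No cutoff on that distance is safe, even zero. Test bacteria sometimes grow against an active producer while failing farther away. Klebsiella pneumoniae can do this with Streptomyces on ISP7, and how often it happens elsewhere is unknown, so check all your plates. Lay down even streaks by swab at 0.5 McFarland, including on matching agar without a producer, where growth must be uniform. Compare them from one end to the other, logging any weak or missing growth. Keep and repeat isolates that inhibit at any position, and reserve "no" for streaks indistinguishable from their controls throughout.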